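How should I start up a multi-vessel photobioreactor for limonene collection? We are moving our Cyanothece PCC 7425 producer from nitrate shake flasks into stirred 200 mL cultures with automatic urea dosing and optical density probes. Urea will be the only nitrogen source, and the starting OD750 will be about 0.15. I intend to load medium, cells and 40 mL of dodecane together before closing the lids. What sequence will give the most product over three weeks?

Loading everything together is customary because it catches vapour from the outset, but it assumes that cells which tolerate dodecane in one medium will tolerate it in another. Your strain copes well on nitrate, yet is inhibited when it meets the solvent as a dilute urea culture. You would probably save only a little early limonene while weakening the growth that later production depends on. Fit a solvent-compatible addition port and proceed as follows.

1. Make nitrogen-free BG-11 containing 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Rinse the cells twice with nitrate-free medium, then start them at your planned density with 1 mM urea and no solvent. Use 30°C and about 19 µmol photons/m²/s.
3. After 72 hours, introduce the 40 mL of dodecane and keep it there.
4. Program 1 mM urea roughly every four days. Doses above 2 mM shorten healthy growth, and you should watch for yellowing from about days 7–10.
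5. At harvest, multiply the overlay's limonene concentration by its remaining volume, add whatever product you withdrew in samples, and divide by 0.2 L.

The support for 72 hours is slim, and nobody knows whether it helps through higher density or acclimation to urea. Before fixing the program, run three vessels each with immediate, delayed and no overlay, in successive batches if necessary. Include the same treatments on nitrate, at 2 mM for every 1 mM urea. Check the probes against withdrawn aqueous samples, because solvent droplets scatter light.

Express each overlaid vessel's growth as a fraction of its solvent-free counterpart's. If the delayed vessels still lag, try a longer wait or a heavier inoculum. Keep whichever sequence collects the most limonene per litre, as per-cell figures can flatter a stunted culture. Even then, plan on no more than about half your nitrate yield.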